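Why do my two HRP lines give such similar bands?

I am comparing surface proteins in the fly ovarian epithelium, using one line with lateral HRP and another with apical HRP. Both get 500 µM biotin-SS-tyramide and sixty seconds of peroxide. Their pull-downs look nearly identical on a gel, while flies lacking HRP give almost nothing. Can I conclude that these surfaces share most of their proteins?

Not yet, because both pull-downs could be mostly basement membrane. At that dose, radicals can deposit more biotin on matrix several micrometres away than beside the enzyme. Flies without HRP lack both kinds of labelling, so they tell you nothing about distance.

Stain each line for HRP and biotin, and examine cross-sections. Dilute the tyramide stepwise towards 10 µM, or try quenching at 15 seconds, until the two stains match. Even tenfold less substrate may be too much. Optimise each membrane domain and dissection format separately, then compare your pull-downs.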